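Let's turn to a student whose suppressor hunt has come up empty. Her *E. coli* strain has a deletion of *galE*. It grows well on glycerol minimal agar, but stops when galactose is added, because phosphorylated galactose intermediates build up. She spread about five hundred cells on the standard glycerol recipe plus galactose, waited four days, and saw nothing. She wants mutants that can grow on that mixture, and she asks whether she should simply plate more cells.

Yes, she should. When would I tell her to change the recipe first? I would do so if her mutants had to feed themselves through a makeshift pathway, since those often need far more substrate than standard agar supplies. But remember that this strain already grows on the glycerol in those plates. A suppressor only has to stop making the poison, for instance by losing galactokinase. No inefficient enzyme is going hungry here. So she should spread about ten million cells per plate, keep the medium, and restreak what comes up.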